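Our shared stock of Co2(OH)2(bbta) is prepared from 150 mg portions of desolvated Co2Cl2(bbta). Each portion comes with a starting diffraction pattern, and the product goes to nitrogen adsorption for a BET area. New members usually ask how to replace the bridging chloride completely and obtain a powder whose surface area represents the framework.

Surface area per gram falls roughly in proportion to the nonporous fraction of a sample.

1. Add 150 mL of 1 M aqueous ammonia. Its low hydroxide concentration should limit the Co(OH)2 that the published KOH route can create.
2. Allow 24 hours at room temperature for exchange.
3. Filter and repeat for three soaks altogether, since fresh liquid draws out more chloride.
4. Remove residual base with water before activation.
5. Inspect the new diffraction pattern for Co(OH)2 and obtain a chlorine analysis, because other groups' findings are inconsistent.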